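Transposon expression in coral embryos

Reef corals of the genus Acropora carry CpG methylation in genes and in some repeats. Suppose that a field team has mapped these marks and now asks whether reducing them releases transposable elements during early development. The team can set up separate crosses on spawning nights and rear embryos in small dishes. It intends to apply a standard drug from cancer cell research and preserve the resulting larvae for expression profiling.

First compare several inhibitors and measure methylation directly after each. Standard cytidine analogs transfer poorly: in the anemone *Nematostella* they are highly toxic and demethylate weakly, whereas GSK-3484862 removes most methylation without visible defects. Corals may differ, so include both GSK-3484862 (about 5 µM) and zebularine (10–100 µM), with solvent controls, across at least three crosses. Adopt the lowest reliably demethylating dose that preserves gastrulation and body plan. Then plan around the observed loss, even a slight one, using approximately 8(s/d)² + 2 crosses, where paired losses have mean d and standard deviation s.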